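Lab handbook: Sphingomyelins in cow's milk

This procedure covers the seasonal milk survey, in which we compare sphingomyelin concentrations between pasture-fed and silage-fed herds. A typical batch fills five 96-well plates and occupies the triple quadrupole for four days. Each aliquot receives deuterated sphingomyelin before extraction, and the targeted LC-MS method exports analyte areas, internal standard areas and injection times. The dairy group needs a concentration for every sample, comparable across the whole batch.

The essential rule is to give each plate its own standards and read each sample against the curve injected closest to it. The ratio of analyte to internal standard can drift over days, even for an exact, co-eluting deuterated analogue, and sphingolipids are the usual offenders. If the slope climbs 15%, the opening curve reports unchanged milk as about 15% richer.

1. **Prepare at least one full calibration series per plate.** Space these evenly, preferably with another at the end. A missing curve cannot be recovered afterwards.
2. **Randomise herds and seasons across the queue.** Otherwise, injection order can imitate a feeding effect.
3. **Spread about six pooled milk quality controls (QCs) through each plate.** Allow at least one per 20–30 samples. Identical material exposes changes in the measurement.
4. **Fit each series on its own.** Use R = a + bC, weighted 1/C, where R is the area ratio and C is concentration. A combined fit would leave the time trend in the results.
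5. **Check each fit.** For exploratory surveys, require r² above 0.99 and six or more standards within 25% of nominal. Regulated testing needs tighter limits. Passing does not show that the slope will last.
6. **Convert samples and QCs with the nearest passing curve in time on the same instrument.** For standards in analyte-free matrix, use C = (R − a)/b. For standards spiked into milk, use C = R/b, provided blanks are negligible, because the intercept includes the milk's own lipid.
7. **Plot slopes and QC concentrations against injection time for each lipid class.** Compare the QC coefficient of variation (CV) using one curve and using nearest curves. Corrected QCs should have a CV within 25%, without trends or steps. Merge curves only if both slopes and QCs are stable.
8. **Repeat doubtful comparisons.** If early and late samples lack nearby curves or stable, precise QCs, rerun them as interleaved replicates beside fresh standards.

The cause and usual direction of this drift are unsettled, so let step 7 show how much it matters in milk.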